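Dear colleague,

How much should you trust a negative from an excellent test? A very sensitive metal stain can leave brain sections blank even though mass spectrometry finds silver or mercury in them. The stain probably responds only to certain inorganic deposits, while the spectrometer counts the element in any chemical state.

Or take papillomavirus joining a human chromosome. PCR can detect this through loss of a short viral segment, but if the break falls elsewhere, that segment survives and the event is missed. In each case, success with one form says little about the rest.

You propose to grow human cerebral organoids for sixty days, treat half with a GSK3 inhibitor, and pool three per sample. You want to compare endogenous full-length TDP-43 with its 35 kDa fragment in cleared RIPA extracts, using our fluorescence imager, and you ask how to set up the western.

Your comparison also needs one detector to see two forms, and whichever it neglects will read low. Think of the antibody as the stain and the fragment as the hidden metal. In ordinary neural cultures, Proteintech 10782-2-AP can detect the full-length protein but miss the fragment, masking a reduction of more than half after GSK3 inhibition. I suspect that organoids could give you the same false reassurance.

The PCR problem can be tackled by covering more sequence. That won't guide you here, because this antibody's immunogen already overlaps the fragment, and its failure is unexplained.

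Please start with Abcam ab57105. Use a 4–12% gel, wet transfer to PVDF, primary at 1:1,000 overnight at 4°C, and a near-infrared anti-mouse secondary. Since other groups' results are mixed, compare both antibodies on spare organoids, with a staurosporine-treated sample that should help locate the band. Choose by the vehicle lanes, though, where the fragment must be strong enough to survive a large fall and still be quantified.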